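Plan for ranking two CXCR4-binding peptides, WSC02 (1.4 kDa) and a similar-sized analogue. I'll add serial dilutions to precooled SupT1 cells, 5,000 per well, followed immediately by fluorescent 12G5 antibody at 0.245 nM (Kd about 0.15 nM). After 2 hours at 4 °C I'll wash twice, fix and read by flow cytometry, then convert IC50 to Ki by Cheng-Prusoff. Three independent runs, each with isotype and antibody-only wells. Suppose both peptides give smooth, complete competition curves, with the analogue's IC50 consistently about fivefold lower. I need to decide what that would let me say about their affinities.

The assay measures how much peptide is needed to halve antibody binding. Cheng-Prusoff then corrects for competition from the antibody by dividing the IC50 by 1 + 0.245/0.15, or about 2.6. That factor is the same for both peptides, so the Ki ratio equals the IC50 ratio.

The conversion assumes equilibrium, and I should consider whether two hours in the cold is enough. Taking a rough antibody association rate of 10^5 to 10^6 per molar per second, the half-time for approaching equilibrium would be between about five hours and half an hour. The antibody may therefore still be binding when I wash. Small peptides with nanomolar to micromolar affinities generally exchange much faster, so they should settle within minutes and set the fraction of receptors available to it.

How much could that matter? For a rapidly exchanging competitor, the IC50 starts near Ki and rises towards 2.6 times Ki as the antibody equilibrates. Stopping early could therefore make my calculated Ki too low, by at most about 2.6-fold. However, both peptides face the same antibody for the same time, so they share that error and it cancels in the ratio. To distort the comparison, one peptide would itself have to take hours to equilibrate, which would imply unusually tight or slow binding for a peptide of this size. Nothing here suggests that, and a slow, tight binder would tend to have its affinity understated.

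A consistent fivefold shift with complete curves would let me say that the analogue binds CXCR4 more tightly than WSC02, by about fivefold under these conditions. I'll report both IC50 values, their ratio with its spread across the three runs, and the converted values as apparent Ki from 12G5 competition after two hours at 4 °C. The plan is adequate for ranking them as it stands.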